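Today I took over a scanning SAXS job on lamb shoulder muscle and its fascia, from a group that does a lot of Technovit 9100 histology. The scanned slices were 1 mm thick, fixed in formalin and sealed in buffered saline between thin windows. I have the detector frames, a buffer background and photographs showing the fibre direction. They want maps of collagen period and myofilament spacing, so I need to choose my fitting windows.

I'll use the usual native windows, starting the muscle peaks near 0.17 and 0.30 nm⁻¹ and collagen at q = 2πn/D, with D near 64–67 nm. Vanishing collagen peaks and muscle peaks at 1.4 times native q are concerns after Technovit 9100 embedding. These slices were scanned in saline after formalin alone, which leaves both patterns close to native.

After subtracting buffer, I'll fit two equatorial Gaussians plus background and calculate d = 2π/q. The fifth and sixth meridional orders will give me the collagen period without overlap from muscle.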